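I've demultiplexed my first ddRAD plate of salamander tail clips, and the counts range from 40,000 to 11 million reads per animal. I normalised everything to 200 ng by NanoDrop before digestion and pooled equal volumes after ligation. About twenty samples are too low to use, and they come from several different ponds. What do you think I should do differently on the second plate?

My best bet is unequal DNA input, because NanoDrop also counts RNA and contaminants, and pooling by volume carries that error through.

1. Treat with RNase and normalise using Qubit or PicoGreen.
2. Check integrity on a gel, and re-extract degraded samples.
3. Bead clean pigmented or slimy extracts, which can inhibit digestion and ligation.
4. Pool samples of similar quality, and check the balance with a shallow run, saving spare ligations for top-ups.

First, compare the twenty failures with a few good extracts. Low Qubit readings point to input, and smears to degradation. If both look fine, run a test digest and check for shared barcodes or plate rows, which would implicate adapters or pipetting. Include the recoverable failures on plate two, with a few successful replicates.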